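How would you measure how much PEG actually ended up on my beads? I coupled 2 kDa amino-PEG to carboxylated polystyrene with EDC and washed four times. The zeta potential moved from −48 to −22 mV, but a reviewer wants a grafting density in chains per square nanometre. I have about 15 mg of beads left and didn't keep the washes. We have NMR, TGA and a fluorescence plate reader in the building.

I'd use quantitative proton NMR on dissolved beads. Each 2 kDa chain contributes about 180 protons to one peak, and the polystyrene serves as an internal standard. Your zeta shift is consistent with grafting but can't give a density.

- Wash 5 mg into pure water, freeze-dry or vacuum-dry it, and dissolve it in 0.6 mL of deuterated dichloromethane. Deuterated chloroform also works, but its residual peak overlaps the aromatics.
- Start with 256 scans and a relaxation delay of five times the longest T1, typically 10 to 15 seconds.
- Divide the PEG integral near 3.6 ppm by the aromatic integral from 6.3 to 7.3 ppm to get R.
- For smooth, solid spheres, the density in chains per square nanometre is 0.028 × R × d, where d is the uncoated diameter in nanometres.

Run uncoated beads too, because surfactants such as Tween give the same peak. Ideally, also include fresh beads mixed with PEG without EDC and washed identically, which estimates how much is merely adsorbed. Try the method on uncoated beads spiked with known PEG first, then measure two 5 mg portions and keep the third in reserve.

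Expect a small signal. On 1 µm beads, 0.1 chains per square nanometre is only about 0.2% PEG by mass, so correct the baseline carefully. That also makes TGA a poor choice, especially as the two polymers decompose at overlapping temperatures.

If the beads are crosslinked and only swell, ask about magic angle spinning NMR on the gel. If that isn't available or the signal is too weak, repeat the coupling and measure unreacted amino-PEG in the supernatant and washes with fluorescamine, using standards in matching reaction mixture. Report that as an upper estimate from a replicate batch.

For the reviewer, give the diameter, the spread between replicates and the blank correction. Chains of this size begin to overlap at roughly 0.1 to 0.2 per square nanometre.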